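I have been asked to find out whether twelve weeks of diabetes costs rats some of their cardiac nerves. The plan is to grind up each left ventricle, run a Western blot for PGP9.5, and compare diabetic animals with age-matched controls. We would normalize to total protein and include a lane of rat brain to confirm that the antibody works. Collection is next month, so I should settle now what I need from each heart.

I need some tissue left intact. PGP9.5 is the enzyme UCHL1, and in healthy mouse myocardium about three quarters of it comes from cardiomyocytes. Rats could differ, but if they are similar, losing half the nerve protein would dim my band by only about an eighth. A small shift in muscle expression could hide that or imitate it. Neither the brain lane nor the normalization identifies the cells responsible.

So I'll co-stain diabetic and control sections for PGP9.5 and troponin T, at one exposure, beside an isotype control. Signal above background in myocytes puts muscle protein in my band. Dark myocytes won't clear it, since an invisible amount per cell can add up over a ventricle.

For the nerve question, my best bet is to add tyrosine hydroxylase staining for sympathetic fibers and divide fiber area outside myocytes by myocardial area, in matched regions.

I'll fix a midventricular ring from every rat before grinding, judge nerve loss from that, and label the blot total myocardial UCHL1.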